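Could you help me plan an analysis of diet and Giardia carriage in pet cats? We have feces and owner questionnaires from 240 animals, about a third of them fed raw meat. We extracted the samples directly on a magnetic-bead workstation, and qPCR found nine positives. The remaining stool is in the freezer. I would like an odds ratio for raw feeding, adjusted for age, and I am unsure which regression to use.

Secure the negatives before fitting anything. Your extraction can leave most cat samples inhibited, and if inhibition varies with diet, it could create or conceal an association.

First, add identical amounts of an unrelated control DNA to extract and water reactions. Each extract's Ct minus that run's water mean is its delay. Above one cycle is inhibited, and above three is strongly inhibited.

If delays are common, pilot a lipid-removing wash. Under a fume hood, shake 100 mg of homogenized feces with 1 mL of 2:1 chloroform:methanol in a resistant tube for 30 seconds, then vortex for 10. Centrifuge for 5 minutes at 2,000 rpm, adjusting as needed. Discard both liquid layers as halogenated waste, retain all solids, dry them at 40°C for 10 minutes or longer, and extract as before.

Performance on frozen stool is unestablished, so compare thawed pairs, including your positives. If delays drop and positives come up no later, reprocess both diet groups. Dilute or repurify strongly inhibited negatives.

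Then fit a logistic regression, using Firth's correction if positives remain few.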